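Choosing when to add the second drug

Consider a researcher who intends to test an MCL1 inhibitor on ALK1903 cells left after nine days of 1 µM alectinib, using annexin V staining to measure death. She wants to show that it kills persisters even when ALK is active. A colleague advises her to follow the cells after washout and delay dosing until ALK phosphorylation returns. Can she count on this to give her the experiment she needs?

She cannot count on it, although it is the first thing to try. Waiting does restore ALK phosphorylation, which is still low after one drug-free day and returns by about two weeks. It therefore avoids the flaw of an overnight washout, in which the second drug meets a suppressed target. What is not established is whether the cells are still persisters by then. After about two and a half months of drug-free growth they are sensitive to alectinib again, and tolerance may end much sooner.

She should collect cells on days 0, 1, 3, 7 and 15 and blot phosphorylated and total ALK against untreated parental cells and persisters held on alectinib. As soon as phosphorylation approaches the parental level, she should set up four arms: vehicle, alectinib, the MCL1 inhibitor and both drugs. Parental cells given alectinib in parallel provide the benchmark for sensitivity.

If the recovered cells still tolerate alectinib and the MCL1 inhibitor kills them by itself, she can claim persister killing without concurrent ALK inhibition. If they respond to alectinib as parental cells do, she should report a result in resensitized cells and drop the persister claim.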